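Dear student,

A citrus breeder would naturally assume that a stem positive for greening bacteria by PCR belongs to a susceptible plant. Yet shoots grafted onto infected roots can test positive while their leaves stay negative and their wood transmits nothing. Bacteria probably keep arriving from below, and PCR counts them dead or alive.

Neuroanatomists have similar trouble. A tracer injected into the mouse cerebellum can reach a nearby group of neurons, probably along a fiber tract, and their connections get added to the cerebellar map. In both cases, something that arrived by an unintended route is read as belonging there. That brings me to your project.

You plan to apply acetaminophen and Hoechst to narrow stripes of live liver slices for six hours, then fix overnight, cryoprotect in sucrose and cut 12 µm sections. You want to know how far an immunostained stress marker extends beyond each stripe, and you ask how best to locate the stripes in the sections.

Your map depends on a marker that outlasts the experiment, and any later journey it makes will look like delivery. The stripe is your rootstock or injection site, and the flanking nuclei are the unintended recipients. If they pick up dye, you will draw the stripes too wide and underestimate how far the response reaches beyond them.

In tumor slices, Hoechst can hold its position through fixation and sectioning, yet spread to every nucleus on wetting. For liver this is only my suspicion, so photograph a spare section before and after adding buffer. Meanwhile, warm your slides in a closed box with desiccant, air-dry them in darkness and image them bare. Immunostain only once you have seen the stripes. Then use vessel openings and tissue edges to align the stained image to the dry one, and measure from the stripes recorded there.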